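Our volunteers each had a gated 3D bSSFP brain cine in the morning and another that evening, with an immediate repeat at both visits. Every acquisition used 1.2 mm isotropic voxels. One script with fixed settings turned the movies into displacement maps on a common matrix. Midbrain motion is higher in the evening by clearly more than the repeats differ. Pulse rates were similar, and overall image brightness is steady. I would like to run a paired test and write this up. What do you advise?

Go ahead with the paired test. An increase in motion estimated by phase-based optical flow deserves suspicion when the larger values come from coarser scans, particularly beyond about 1.8 mm. The method works from intensity changes, and large voxels that mix tissue with fluid may add apparent movement. Both your visits used 1.2 mm, so voxel size cannot explain the difference, and you need no extra scans at other resolutions.

Use the same anatomical midbrain region for both visits. Exclude structures moving more than 1.5 voxels, such as the nearby basilar artery, where the linear approximation breaks down. Extract peak displacement, average the two repeats at each visit, and calculate d = evening − morning for each person.

If the differences are roughly normal, use t = mean(d)/(SD(d)/√n), with n − 1 degrees of freedom for n volunteers. Give the mean change and its confidence interval alongside your scan-rescan variability, and mention the comparable pulse rates and steady brightness. If the interval lies above zero, report an evening increase in apparent displacement.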